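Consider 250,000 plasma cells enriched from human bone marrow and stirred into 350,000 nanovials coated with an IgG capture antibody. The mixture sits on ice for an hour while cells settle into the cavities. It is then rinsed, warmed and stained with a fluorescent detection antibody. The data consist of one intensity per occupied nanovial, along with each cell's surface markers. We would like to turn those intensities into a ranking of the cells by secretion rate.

Start with where the bound IgG comes from. Approximately,

signal = min(C, B + k × r × t),

where C is nanovial capacity, B is IgG acquired during loading, k is capture efficiency, r is the resident cell's rate and t is warm time.

Setting r to zero leaves B, so a non-secretor can still glow. A warm plasma cell releases roughly 10,000 antibodies per second, and even a small remnant of that on ice, summed over a crowded tube, feeds B. Rinsing cannot subtract it once bound.

B must therefore be prevented. Give the chilled cells 25 µg/mL unconjugated anti-IgG before combining them with nanovials, and keep it present during loading to intercept free IgG.

That same competitor would reduce k. It follows that you must remove it before warming, using two cold 1 mL rinses on a 20 µm strainer.

Finally, as t grows, different rates all reach C. Stop after about 30 minutes at 37 °C.

The model does not predict how far B falls, and evidence is sparse. Measure it on IgM-positive cells loaded with and without competitor.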